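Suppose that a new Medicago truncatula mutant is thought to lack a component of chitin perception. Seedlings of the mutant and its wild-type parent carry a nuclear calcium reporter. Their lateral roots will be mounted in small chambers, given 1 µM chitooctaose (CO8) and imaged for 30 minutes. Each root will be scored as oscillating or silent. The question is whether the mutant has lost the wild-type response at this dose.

Medicago lateral roots remove about half of the CO8 around them within 10 minutes. This matters when an experiment is meant to find how little CO8 a root can detect, because the concentrations on the dose axis are only starting values. Such work calls for 1 mM acetazolamide, given 30 minutes beforehand and kept present to slow the loss, with solvent controls reported beside it.

Here, however, the question is whether a response is present at one ample dose. Wild-type roots oscillate at 10 nM CO8 with no inhibitor, and the planned dose is a hundred times that. No threshold is being estimated, and the wild type will show directly that the dose is enough. The ordinary procedure is therefore correct.

1. Grow both genotypes together, and choose lateral roots of similar age with a clear reporter signal.
2. Mount each root in the same volume of the same buffer, and let it settle.
3. Record a baseline, so that any spontaneous activity is not credited to the treatment.
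4. Add CO8 to a final concentration of 1 µM, and image for 30 minutes. Give separate roots of each genotype buffer alone.
5. Alternate mutant and wild-type roots within each session, so that both meet the same solutions and imaging conditions.
6. Score the traces without knowing the genotype, using a definition of oscillation fixed in advance.
7. Report the number of responding roots out of the number tested, for each genotype and treatment.

Adding acetazolamide would bring in a drug that also inhibits carbonic anhydrases, without helping to answer the question. Run the assay without it. If the wild type oscillates clearly and the mutant stays silent, conclude that the mutant has lost the calcium response to 1 µM CO8.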